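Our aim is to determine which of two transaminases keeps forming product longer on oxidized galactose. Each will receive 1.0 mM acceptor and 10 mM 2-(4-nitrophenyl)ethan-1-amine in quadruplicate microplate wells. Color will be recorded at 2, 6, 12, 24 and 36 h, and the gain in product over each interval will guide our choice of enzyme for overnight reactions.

The plate will shake upside down so that the red precipitate forms a transparent coating on its clear adhesive seal. We will read it upright at 440 nm through that seal, then reinvert it. Wells will never be resuspended and resealed, because losing the coating could mimic inactivation. Blank-corrected readings will be converted using identically handled pyruvate standards, fully reacted over 24 h, within the near-linear 0.1–1.0 mM range. Plateaus near full conversion will count as completed reactions. Unless one enzyme finishes first, we will select whichever keeps gaining product longer.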